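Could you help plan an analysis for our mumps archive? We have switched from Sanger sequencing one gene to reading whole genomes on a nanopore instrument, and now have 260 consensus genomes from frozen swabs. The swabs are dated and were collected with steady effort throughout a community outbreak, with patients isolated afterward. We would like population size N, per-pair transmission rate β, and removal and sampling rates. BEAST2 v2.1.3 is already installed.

I would divide the work between two methods. Under default priors, that version's birth-death SIR model can overshoot N roughly fivefold and undershoot β roughly tenfold. Don't count on longer sequences to rescue it, since the error can survive fixing the topology.

1. Use BEAST2 for removal and sampling, where it is the stronger method.
2. For N and β, add approximate Bayesian computation, which is generally closer. Its target is your bifurcating maximum-likelihood tree, rooted and time-scaled from swab dates.
3. Generate ten trees per candidate parameter set, thinned randomly to 260 tips. Ladderize each, including the target, and express branches relative to their mean length.
4. Apply a tree-shape kernel K, which sums matching subtrees weighted by branch-length agreement, with λ = 0.35 and σ = 2. Let k be the mean of K(A,B)/√[K(A,A)K(B,B)].
5. Make 10,000 symmetric proposals under uniform priors, accepting with probability min(1, exp[2(k_new − k_old)/τ]) as τ decays from 0.02 to 0.01.

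Support comes mostly from idealized simulations, and experience elsewhere is uneven. Rehearse both analyses on synthetic mumps alignments with known answers.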